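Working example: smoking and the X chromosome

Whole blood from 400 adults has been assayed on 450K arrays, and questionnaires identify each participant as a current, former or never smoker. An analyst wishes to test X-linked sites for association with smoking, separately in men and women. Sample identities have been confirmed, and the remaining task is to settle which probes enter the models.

Methylation values arise when probes bind bisulfite-converted DNA and are extended by one labelled base. A genetic variant near the probe's end can alter that signal, so analysts exclude probes listed as polymorphic. Such lists inherit the limits of their variant references, and some omit X entirely. The polymorphic list of Chen 2013 contains no sex-chromosome probes, unlike the cross-reactive list published beside it. Prorating array-wide exclusions therefore predicts X losses that never occur.

The remedy is to cross each list with the manifest and total its unique probes by chromosome. Interpret zero on X as a coverage gap, though very few on Y can be genuine. Select a recent list with X entries, ideally assessing the last five bases and extension site. Expect it to flag approximately 150–180 X probes at allele frequencies over 1%. Flags are not proof of artifacts, which intensity plots can help reveal.

Count cross-reactive exclusions separately, allowing for about a thousand on X. Publish the observed removals with each list's version and threshold.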